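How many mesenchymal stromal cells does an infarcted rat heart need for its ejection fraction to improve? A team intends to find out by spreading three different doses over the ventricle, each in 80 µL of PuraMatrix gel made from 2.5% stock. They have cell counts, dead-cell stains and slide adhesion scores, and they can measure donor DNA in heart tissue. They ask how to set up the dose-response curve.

The usual approach is to neutralize the acidic gel and plot recovery against cells applied, but neutralizing makes that count overstate the dose. A cell must both survive and stay, so approximately:

Effective dose = cells applied × surviving fraction × retained fraction.

NaOH lowers survival, probably through the aggregates it creates. Sonicating those restores survival but drives one-hour retention toward zero, despite good slide adhesion. Either route could make a useful dose look ineffective.

Omitting base keeps both fractions high. The cells tolerate pH 4–5 for an hour, and the peptide probably finishes assembling on the heart. Concentration is then the remaining constraint: weak gels slip and 1.2% kills cells, so use 0.8–1.0%.

For 1.0%, take 80 × 1.0 ÷ 2.5 = 32 µL of sonicated stock and add 8 µL of 50% sucrose. With the heart exposed, mix with each dose in 40 µL of Hanks' balanced salt solution and apply dropwise.

Estimate one-hour survival by staining and retention by donor DNA in separate closed-chest animals, since DNA cannot establish viability. Then plot ejection fraction against effective dose.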